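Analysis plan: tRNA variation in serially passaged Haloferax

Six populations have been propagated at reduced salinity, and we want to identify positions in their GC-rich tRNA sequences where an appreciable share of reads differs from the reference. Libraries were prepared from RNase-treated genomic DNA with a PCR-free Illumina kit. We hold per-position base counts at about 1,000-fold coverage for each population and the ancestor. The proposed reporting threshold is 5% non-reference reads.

We will apply the 5% threshold equally to all four bases. A higher cutoff for G and C is needed when tRNA is copied by BoMoC reverse transcriptase in OTTR-seq, where background at those bases often passes 5%. Our libraries come directly from DNA and involve no reverse transcription. After quality filtering, substitution errors should generally be well under 1% at every base.

1. Trim adapters, align to the whole genome and remove duplicates.
2. Keep bases and alignments with quality scores of at least 30, flagging tRNA gene copies that cannot be distinguished.
3. Divide each alternative allele's count by the coverage.
4. Test the count against the sequencing error rate with a one-sided binomial test, and adjust by Benjamini–Hochberg.
5. Report alleles above 5% with adjusted p < 0.05 and support on both strands.

The ancestor will be processed identically to estimate the error rate and to expose pre-existing variants or recurrent alignment errors. Remaining calls will be interpreted as genetic variants that rose in frequency during passage.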